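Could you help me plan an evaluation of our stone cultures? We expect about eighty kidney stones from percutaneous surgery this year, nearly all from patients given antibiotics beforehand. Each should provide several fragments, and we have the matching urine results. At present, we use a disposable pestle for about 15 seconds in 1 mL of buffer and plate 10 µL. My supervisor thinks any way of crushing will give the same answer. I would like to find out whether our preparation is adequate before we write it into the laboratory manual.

Test your pestle against a single short bead-beating cycle on the same stones, and concentrate on the pairs that disagree. Your plates cannot register less than one colony, or 100 colony-forming units (CFU) per mL. Treated stones can yield little more than that, so slightly poorer release can change the verdict.

1. Divide each stone into two portions of matched mass, record the weights, and assign the portions at random. Give each 1 mL of sterile 30% glycerol in phosphate-buffered saline.
2. Grind one as you do now. Beat the other with metal beads in a reinforced tube, once, for 15 seconds at about 8,000 rpm. Beforehand, establish on leftover fragments the briefest run that gives a slurry on your machine.
3. Carry a stone-free blank through each procedure.
4. Inoculate blood and MacConkey agar with 10 µL apiece, and incubate for 48–72 hours at 37°C in 5% carbon dioxide. Identify even scanty growth. CFU/mL equals the colony count times 100.
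5. Among n stones, count b positive only after beating and c positive only after grinding. The gain is (b − c)/n. Apply the exact McNemar test. If c is zero, the two-sided P value is 2 × 0.5^b, so six such stones give about 0.03. Overall agreement can look excellent even when every miss belongs to one method.
6. For each disagreement, check whether the positive portion was heavier, whether the blank grew, and whether the species matches the urine. Be suspicious of unmatched environmental organisms.

I would expect beating to win, since a brief run appears to kill too few cells to offset the improved release. Your pestle could be missing about a quarter of positives. That estimate is tentative, and thorough grinding might close some of the gap. Any extra detections would also need separate study before you claimed that they predict postoperative infection.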